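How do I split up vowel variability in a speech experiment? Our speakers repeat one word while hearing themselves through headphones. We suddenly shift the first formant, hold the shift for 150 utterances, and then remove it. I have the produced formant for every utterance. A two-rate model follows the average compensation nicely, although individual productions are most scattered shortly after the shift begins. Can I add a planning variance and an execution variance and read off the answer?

The extra scatter just after the shift is the detail to follow up, because that is when the fast state is largest. In reaching, that state's noise appears to scale with its size. Two fixed variances would miss this, overestimating execution noise and underestimating planning noise despite your good average fit.

Give the slow state noise variance s² and the fast state s² + κ²x_f². Fit each speaker with a Kalman likelihood, substituting predicted mean squared plus variance for x_f², and letting execution noise affect both the utterance and the next update.

Large errors might instead make articulation noisier. So fit two competitors with κ = 0, one with execution variance σ² and one with σ² + λ²(previous error)².

Check AIC, but give more weight to the residuals. Take the data minus each speaker's noise-free trajectory, rather than filter innovations. Slide a 21-utterance window along them, average variance and lag-one autocovariance across speakers, and do the same for simulations from all three models. Planning fluctuations carry over and push early autocovariance up. Articulation slips invite opposite corrections and pull it down.

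The support is modest and comes from arm movements, so simulate and refit to confirm that your design distinguishes these models.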